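In guinea pigs dosed continuously with 0.2% benzalkonium chloride eye drops plus scopolamine, the cornea is hypersensitive to touch by day 21 and stays so through day 35. Practical experience is that it first passes through the opposite state. Around day 10, corneas are swollen, sometimes ulcerated and almost numb. With dosing unchanged, the swelling and ulcers mostly resolve by day 21, although epithelial damage and low tear production persist. A pain baseline taken after only a week or two therefore risks capturing numbness, which is easily mistaken for lasting denervation or a failed model.

One untested explanation is that acute surface injury causes the numbness. Direct nerve damage followed by overexcitable recovery is also possible. The same schedule applies either way.

Take the baseline on day 21, treat from day 22 through day 35, and keep inducing throughout. For animals of about 350 g, give the drops in both eyes three times daily and 0.5 mg of subcutaneous scopolamine hydrobromide four times daily. This schedule works in practice, although it has not been compared with other start days or with stopping induction. It involves severe corneal injury, so arrange veterinary monitoring and humane endpoints beforehand.

Randomize once ulcers have largely healed and animals blink at a longer, softer Cochet-Bonnet filament than saline controls do. Sensitivity tends to keep rising, so judge treatment against concurrent untreated model animals. Injury can lower sensitivity, so count a fall as benefit only if the corneal surface and nerves have not worsened.

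The late hypersensitivity is established in young male albino guinea pigs on this combined regimen. Other animals and regimens may also have a numb phase.

If you change the animals or regimen, run a small pilot with saline controls. Record slit-lamp findings and masked filament thresholds on days 0, 7, 10, 14, 21, 28 and 35. Touch only unulcerated areas, and record absent responses. If hypersensitivity appears and holds, take future baselines from then, even before day 21, provided ulcers have largely healed. Otherwise, revise the model. This pilot can detect a numb phase but cannot identify its cause.

A short timeline remains right for studying acute injury or early tear loss, or when your model stays hypersensitive from one week through the end of treatment. For pain studies with this regimen, continue through the early numbness as welfare allows, and take the baseline on day 21.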